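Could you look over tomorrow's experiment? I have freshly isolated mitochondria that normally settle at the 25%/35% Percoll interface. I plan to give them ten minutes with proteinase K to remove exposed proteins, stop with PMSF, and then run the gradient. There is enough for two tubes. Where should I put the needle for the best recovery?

Ordinarily you would aim at the familiar interface, since digestion removes little mass, but that could miss most of your mitochondria. Protease can make them band denser while intact, probably by releasing light membranes stuck to them. Use your two tubes for digested and undigested portions, each on isotonic 25/35/50% Percoll. Look for the digested band at 35%/50%, but draw both interfaces separately. Check mitochondrial markers, contaminants and protease protection before discarding either. This behavior is documented in one Acanthamoeba strain, so your paired tubes have the final say.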